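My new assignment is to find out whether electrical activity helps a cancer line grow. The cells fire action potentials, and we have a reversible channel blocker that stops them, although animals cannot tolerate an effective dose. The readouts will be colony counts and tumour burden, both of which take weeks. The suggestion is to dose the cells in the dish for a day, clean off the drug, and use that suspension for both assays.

The treatment would end just as the growth I care about begins. Worse, silenced cells may raise their excitability and overshoot when freed. Bigger tumours could then persuade me that firing is protective when it actually drives growth.

So I need inhibition that lasts through each assay. For colonies, I will compare uninterrupted blocker with vehicle, keeping the washed cells as a possibly stimulated third group. Non-excitable cells will control for specificity.

For animals, I will give the cells the chloride channel PSAM4-GlyR and dose repeatedly with its ligand, uPSEM817, after confirming that this quiets them and that dosing gaps cause no overshoot. Channel-bearing and channel-free cells will each get ligand or vehicle, starting at injection for seeding or day three for outgrowth.

Evidence for rebound in cancer is indirect and its duration is unknown, so I will follow phospho-CREB and calcium activity before, during and after block. I will credit firing with promoting growth only if maintained inhibition reduces growth and leaves the specificity controls alone.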